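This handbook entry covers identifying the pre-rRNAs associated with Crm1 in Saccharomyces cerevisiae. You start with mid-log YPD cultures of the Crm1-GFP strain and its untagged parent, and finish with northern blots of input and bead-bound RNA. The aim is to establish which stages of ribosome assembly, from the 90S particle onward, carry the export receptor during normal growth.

1. Set aside the Tris/acetate/magnesium/Triton buffer used for assembly factors, because it can erase every Crm1 pre-rRNA signal.
2. Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. This supports recovery without added Ran, whereas a detergent swap alone may fail.
3. Chill cells for five minutes with 0.1 mg/ml cycloheximide to arrest translation. Break them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
4. Combine 250 µl cleared extract (15 A260 units) with 500 µl phosphate buffer. Include NP-40 Alternative at 0.2% final, and RNase inhibitor to protect precursors.
5. Capture on 25 µl anti-GFP beads for two hours at 4°C. Remove unbound material with four washes in phosphate buffer containing 0.2% NP-40.
6. Verify bait on one fifth, and extract RNA from the rest. Expect enrichment of 35S, 27S, 20S and 25S.
7. Distrust negatives if the known pre-40S and pre-60S cargoes are missing. Support for this recipe is only qualitative, so compare both buffers on a divided extract.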